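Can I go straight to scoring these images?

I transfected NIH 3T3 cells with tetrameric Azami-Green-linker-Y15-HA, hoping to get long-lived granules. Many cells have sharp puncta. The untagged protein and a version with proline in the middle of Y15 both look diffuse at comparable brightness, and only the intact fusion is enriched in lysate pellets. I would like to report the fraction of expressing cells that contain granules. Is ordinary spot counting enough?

Best answer: Yes, set one spot threshold and apply it to the fusion and both controls over the same expression range. Outline the cells, use untransfected background to decide which are expressing, and divide the number with puncta by the total number expressing. Hold the imaging settings constant and report the fraction for each independent transfection.

I would hesitate if Y15 ran directly into the stop codon. It can assemble poorly there, although the evidence is slim, and you would then want to compare an N-terminal version or one with HA added behind it. Your construct already ends in HA, so there is no reason to reclone.

Counting can also miss assembly with a monomeric cargo, which may show reduced anisotropy while appearing diffuse. Yours is a tetramer, supplying the oligomerization that visible puncta seem to need.

The diffuse controls and selective pelleting support the straightforward reading that these spots are Y15-driven assemblies. They should be solid-like, which suits your aim of long-lived granules, so go ahead and score them.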